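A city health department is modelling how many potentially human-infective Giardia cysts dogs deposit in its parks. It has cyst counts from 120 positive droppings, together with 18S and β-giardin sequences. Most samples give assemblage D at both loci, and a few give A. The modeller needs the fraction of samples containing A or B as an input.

The usual calculation counts every concordant D sample as negative, which wrongly assumes that a sequence represents everything in the faeces.

Consider how that sequence arises. A template with starting copy number N and efficiency e yields about N(1 + e)^n copies after n exponential cycles. In a mixture, the starting ratio of B to D is therefore multiplied by [(1 + eB)/(1 + eD)]^n. A modest disadvantage compounds until B sinks into the chromatogram's baseline, leaving clean D.

A second locus helps only if its preferences differ. Because 18S and β-giardin assays both often miss B, pure D and a mixture can produce identical results.

It follows that every sample needs a complementary assay, such as GDH or assemblage-specific PCR. Preferences vary with primers, so verify coverage using known mixtures. Count samples with reliable A or B at any locus as Y. Count the remainder lacking successful coverage of both as U, meaning undetermined. Give the modeller Y/120 as a minimum, with U alongside. At present, every concordant D sample belongs in U.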